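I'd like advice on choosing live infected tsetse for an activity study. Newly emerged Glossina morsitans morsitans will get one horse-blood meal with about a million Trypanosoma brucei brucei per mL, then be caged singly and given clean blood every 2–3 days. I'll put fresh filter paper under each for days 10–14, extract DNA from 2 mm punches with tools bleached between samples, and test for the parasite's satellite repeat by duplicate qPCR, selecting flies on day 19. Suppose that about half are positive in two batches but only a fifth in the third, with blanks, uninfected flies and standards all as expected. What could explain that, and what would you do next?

The likeliest explanation is that fewer flies established a midgut infection in the third batch. I would check that by dissecting some positives and negatives from each batch before changing the assay.

Most tsetse can clear ingested trypanosomes, and the proportion that fail to do so varies with sex, time between emergence and first feed, meal size and the condition of the parasites. Compare those records first. Check the counts too, because with only 20 flies per batch, ten positives against four could be chance.

Your controls argue against contamination or a failed qPCR run. They don't show that every punch contained faeces or was free of inhibitors, so retest third-batch negatives using several visibly stained spots, a tenfold dilution and a spiked internal control. If they turn positive, or dissection finds parasites in many of them, the shortfall was in detection. If they stay negative and their midguts are clear, the lower prevalence is real.

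Leftover DNA from the infective meal is an unlikely explanation, since several clean meals will have passed through by days 10–14, although very weak positives deserve a repeat.

If dissection agrees with qPCR, keep the third batch's positives, compare them with exposed negatives and unexposed flies from the same batch, and include batch in the analysis. Dissect all flies after the activity recordings, because positive faeces indicate gut infection and don't establish that the salivary glands are colonised.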